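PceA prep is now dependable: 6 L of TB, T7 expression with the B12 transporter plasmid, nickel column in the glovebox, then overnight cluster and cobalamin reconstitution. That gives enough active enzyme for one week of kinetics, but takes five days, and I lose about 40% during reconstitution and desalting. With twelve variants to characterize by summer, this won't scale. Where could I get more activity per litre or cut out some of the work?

I'd try to get both cofactors loaded inside the cells and drop the reconstitution. You already have B12 import, so cluster supply is a likely limit. BL21(DE3) has a defective Suf pathway, so move to a Suf-restored derivative (SufFeScient) or a ΔiscR strain if you can get one. Combined with btuCEDFB and anaerobic induction, these can give active dehalogenases without reconstitution.

Among stock strains, try DH5α with pceA under a trc promoter (pTrcHisA). It can give much more active dehalogenase than T7 in BL21(DE3), perhaps because folding and loading keep pace with synthesis, though you'll need to check that for PceA. Add btuCEDFB on high-copy pRSFDuet, which can improve loading even without T7 polymerase, possibly through background transcription.

Compare these against your current strain at 100 mL:

- Check that your plasmid carries the full btuCEDFB set, and induce it early (about 0.2% arabinose for the pBAD version), with 2 to 5 µM hydroxocobalamin.
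- At an OD of 0.6 to 0.8, seal and purge with nitrogen. Add 100 µM ferrous ammonium sulfate, 200 µM cysteine and 0.1 mM IPTG (1 mM for trc), then leave overnight at 16 to 18 °C.
- Test with and without PceT, the dedicated chaperone, which can improve solubility considerably. Remove the Tat signal if it's still there.

Measure lysate activity per litre, then purify the winner and reconstitute half. If that barely raises specific activity, drop the step. Avoiding the 40% loss alone would make 3.6 L equivalent to your current six, provided expression and loading hold up.

For the variants, I'd also cut the handling:

- Grow them in batches, freeze the pellets anoxically, and purify four at once on gravity columns.
- Flash-freeze sealed, single-use aliquots in 10 to 20% glycerol, after checking that wild type survives a thaw.
- Rank them in lysate, checking soluble expression by blot, and reserve full kinetics for the informative ones.
- Normalize rates to cobalamin content, so poor loading doesn't pass for a catalytic defect.

If you still need reconstitution, the loss is probably precipitation. Keep the protein below about 50 µM, add iron and sulfide slowly at 8 to 10 equivalents, and try three hours. Shimwellia blattae with PceT is a fallback that makes its own corrinoid, but I'd give E. coli three weeks before changing hosts.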